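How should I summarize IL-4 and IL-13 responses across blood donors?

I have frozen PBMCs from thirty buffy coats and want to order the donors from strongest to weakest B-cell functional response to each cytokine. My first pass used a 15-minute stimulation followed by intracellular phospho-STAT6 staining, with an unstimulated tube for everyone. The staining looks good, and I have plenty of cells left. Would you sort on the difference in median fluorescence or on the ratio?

I would sort on CD23 induction the following day, because either pSTAT6 summary can flatter a poor responder. Some people express a good deal of IL-13Rα1-LOR1a, a version of the receptor missing part of its tail. It gives you phosphorylated STAT6 but weak induction of many targets, and it works against the normal receptor. No arithmetic on your early data removes that effect, and surface antibodies pick up both versions.

Here is how I would use your spare cells.

1. Thaw them and purify untouched B cells by negative selection.
2. On a handful of donors, titrate each cytokine and compare one day with two. This matters especially for IL-4. If almost everything turns CD23-positive, back off the dose or use background-subtracted median CD23 intensity.
3. Give every donor an IL-4 well, an IL-13 well and a no-cytokine well. Start from 20 ng/mL and about 24 hours unless the pilot says otherwise.
4. Harvest them together and stain for viability, CD19 and CD23.
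5. For each cytokine, **rank on percent CD23-positive live B cells minus the percent in the cultured no-cytokine well**. Don't borrow a baseline from the day of isolation, when CD23 is highly variable and about to fall.
6. Run pSTAT6 at 30 minutes on cells set aside from the same preparation, then make a scatterplot against CD23 induction. Donors high on pSTAT6 alone may have a downstream block. For donors low on both, check cell quality.
7. Confirm both ends of the ranking with a second vial. To follow up odd donors, quantify the truncated and full-length transcripts by isoform-specific RT-qPCR. Save that RNA at step 4, as the ratio shifts during incubation.

The donor evidence is modest and concerns IL-13, while support for IL-4 comes from an engineered line. IL-4 also uses the common gamma chain receptor, so its two readouts may agree better, which your scatterplot will reveal. Neither ranking is an established predictor of IgE secretion or allergy.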